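A dendrite's voltage spike shrinks under T-type calcium channel blockers. A smaller spike should open fewer calcium channels of other kinds, so crediting the whole fall in calcium to T-type channels probably exaggerates their share.

Catalase, used to destroy honey's peroxide, also weakens another antibacterial ingredient, methylglyoxal, by an uncertain route. Crediting all the lost activity to peroxide can exaggerate its share too. Each subtraction counts two contributions as one.

**Exercise**

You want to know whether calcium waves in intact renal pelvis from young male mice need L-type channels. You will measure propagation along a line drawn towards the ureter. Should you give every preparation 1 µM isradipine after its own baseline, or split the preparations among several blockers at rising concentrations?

**Solution**

The first option is another one-reagent subtraction, open to the same double counting. Isradipine corresponds to catalase, L-type channels to peroxide, and T-type channels, which it also inhibits, to methylglyoxal. L-type dependence could be overstated.

Take the second option. At 1 µM, isradipine abolishes detectable waves, but nicardipine barely alters frequency or propagation. Abolition may involve T-type block, and resistance may reflect the less sensitive L-type subtype Cav1.3, although both explanations remain untested.

Compare these drugs with the selective T-type blocker TTA-A2 and time-matched vehicle, using tenfold steps from 1 nM to 10 µM. Suppression by both dihydropyridines below 1 µM supports L-type dependence. Suppression by TTA-A2 supports a T-type contribution, without identifying isradipine's target.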